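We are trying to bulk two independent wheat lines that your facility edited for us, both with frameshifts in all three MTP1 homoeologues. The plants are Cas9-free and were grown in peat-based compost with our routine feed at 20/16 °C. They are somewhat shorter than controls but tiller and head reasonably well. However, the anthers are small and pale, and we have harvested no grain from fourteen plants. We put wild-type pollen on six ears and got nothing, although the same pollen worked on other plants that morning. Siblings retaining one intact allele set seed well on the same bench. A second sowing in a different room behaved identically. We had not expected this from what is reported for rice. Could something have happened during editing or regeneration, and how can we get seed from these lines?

The likeliest cause is zinc toxicity from losing MTP1. Wheat nodes normally hold back surplus zinc. Without that buffer, even ordinary compost can poison anthers and carpels, so wild-type pollen cannot help. Two independent lines, fertile siblings and a repeat in another room argue strongly against off-target edits or regeneration damage, and wheat need not behave like rice.

To get seed, restrict zinc from the seedling stage. Wash all compost off the roots and transplant into equal volumes of sand and perlite, alongside sibling controls. Feed three times weekly until maturity with a complete nutrient solution at pH 5.8, made in deionised water with only 0.005 µM ZnSO₄, about a hundredth of the usual level. Soil with half the zinc of compost can still leave them sterile.

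The rescue is not established across cultivars, so stain pollen with iodine just before anthesis. It should turn black. If it stays pale or seed set is poor, compare anther zinc with controls before changing the feed, and examine the ovaries.

Keep the siblings with one intact allele as your permanent stock, and genotype each generation. Selfing can give far fewer than a quarter triple knockouts, so sow at least 30 seeds per knockout needed.

If you need confirmation, check that sterility follows the triple genotype after a backcross. For grain experiments in compost, use the one-allele plants or double knockouts, bearing in mind that their effects may be weaker and may show only with added zinc.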